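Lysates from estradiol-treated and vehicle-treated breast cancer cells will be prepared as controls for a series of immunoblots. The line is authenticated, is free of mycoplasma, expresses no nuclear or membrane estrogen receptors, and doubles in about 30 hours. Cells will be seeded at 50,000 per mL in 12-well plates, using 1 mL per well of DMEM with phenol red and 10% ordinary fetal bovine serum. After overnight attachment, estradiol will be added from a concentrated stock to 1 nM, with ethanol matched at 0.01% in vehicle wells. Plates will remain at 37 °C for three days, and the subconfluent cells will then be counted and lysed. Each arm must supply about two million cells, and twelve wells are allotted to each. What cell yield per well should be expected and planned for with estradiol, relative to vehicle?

Estradiol at 1 nM increases the growth of responsive breast cancer cells by acting through estrogen receptors, and this line has neither the nuclear nor the membrane kind. Authentication and the negative mycoplasma test give me little reason to suspect that I am really growing something else. Receptor-independent effects on growth generally require concentrations in the micromolar range, about a thousand times this dose. Ethanol at 0.01% is both very dilute and matched between arms.

Phenol red has weak estrogenic activity, and ordinary serum brings estrogens of its own. In a receptor-positive line, that background could stimulate the vehicle wells and hide a response to added hormone. Here there is no receptor for it to occupy, so I have no hidden response to uncover. Switching to stripped serum and dye-free medium would cost time and might slow growth, undermining the doubling time on which my estimate rests.

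Each well starts with 50,000 cells. Three days is 2.4 doublings, which gives a little over a fivefold increase, or about 260,000 cells. Growth during the attachment night could raise that towards 380,000, while incomplete attachment or a lag would lower it, so I will not count on the extra. On roughly 3.8 square centimetres, 260,000 cells is about 70,000 per square centimetre, which is compatible with a subconfluent harvest for many lines.

Twelve such wells would provide about 3.2 million cells. To reach two million I need only about 170,000 per well, so I could lose over a third of the expected yield and still have enough. Even a doubling time of 36 hours would give 2.4 million per arm, and the planned count will show what I actually have before lysis.

I am confident that the arms will be similar, and somewhat less sure of the absolute number. I will plan on about 260,000 cells per well with estradiol, the same as with vehicle, and go ahead with twelve wells each in the medium as described.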